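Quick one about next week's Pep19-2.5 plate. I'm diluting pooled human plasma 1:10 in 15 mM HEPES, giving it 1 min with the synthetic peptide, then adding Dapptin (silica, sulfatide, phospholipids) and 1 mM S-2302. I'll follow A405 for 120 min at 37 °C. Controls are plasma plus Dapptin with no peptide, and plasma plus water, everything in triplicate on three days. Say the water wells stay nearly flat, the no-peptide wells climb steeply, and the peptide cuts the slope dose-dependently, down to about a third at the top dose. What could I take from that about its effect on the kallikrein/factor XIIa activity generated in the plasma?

Let's start with where the colour comes from. Flat water wells tell us that plasma and substrate do little without an activator, but they don't test Dapptin alone. Could it cleave S-2302? It would have to rival activated plasma to matter, and silica, sulfatide and phospholipids offer no plausible protease activity. A constant background would also make us underestimate inhibition, and could not create the dose response. We can set that aside.

Next we put enzyme and substrate side by side. Plasma contains roughly 500 nM prekallikrein, so we have up to about 50 nM after dilution. If a tenth is active, turning over roughly 100 times a second, we release about 30 µM of p-nitroaniline a minute. Our 1 mM substrate could then be largely gone in about half an hour, or within minutes at full activation. Complete cleavage would also give an absorbance of roughly 3 to 5 in a typical well, beyond many readers' linear range. So we should expect the steep curves to flatten well before 120 minutes. A fit across that plateau would shrink the apparent inhibition, possibly a lot, but it would not invent it. We need to start reading promptly and use the steepest early linear stretch.

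Finally, we ask what a lower slope identifies. This cationic peptide could coat the negatively charged activator, interfere with contact factor assembly, or inhibit the enzymes themselves. All three would lower the activity we measure, so they leave the mechanism open without undermining the observation.

With early slopes and the water background subtracted, we can conclude that the peptide dose-dependently reduces Dapptin-triggered kallikrein/factor XIIa activity in this diluted plasma, by about two thirds at the top dose. The signal is probably mostly kallikrein. Adding peptide after activation would help us distinguish reduced enzyme generation from direct inhibition.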